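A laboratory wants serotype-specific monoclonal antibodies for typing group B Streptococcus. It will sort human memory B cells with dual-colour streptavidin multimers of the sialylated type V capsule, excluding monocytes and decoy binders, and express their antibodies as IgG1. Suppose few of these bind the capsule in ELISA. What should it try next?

Selection here depends on a single property, and whatever else shares that property gets selected too. Stool searches for a bile acid pathway can likewise return false positives, probably because other bacteria carry similar genes.

Some B cells apparently capture these capsules through Siglecs, receptors for sialic acid, so their antibodies need not bind at all. They may be filling the wells, and the donor could be wrongly dismissed as a poor source. Tighter dump, decoy or dual-colour gates won't correct this.

Repeat the sort with 10 µg/mL anti-Siglec-9 added before the multimers. Include other serotypes in distinct colour pairs, and collect only cells positive for exactly the type V pair. If such bystanders were responsible, the proportion of binding antibodies should rise.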